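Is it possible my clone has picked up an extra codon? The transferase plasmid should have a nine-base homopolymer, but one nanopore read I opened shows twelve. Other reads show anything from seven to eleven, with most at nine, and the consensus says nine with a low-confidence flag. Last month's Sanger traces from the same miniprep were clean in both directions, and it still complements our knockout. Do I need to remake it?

No, you don't need to remake it. Nanopore sequencing often miscounts long homopolymers, so a spread of seven to twelve centred on nine, with a low-confidence flag, is what a correct nine-base run looks like. One read of twelve isn't evidence of an extra codon.

Your clean Sanger traces in both directions are the better measure here, and they come from the same DNA. A substantial mixture of lengths would have given overlapping peaks after the run. Complementation is reassuring too, although it wouldn't exclude an extra codon by itself.

Record the tract as nine bases, confirmed by Sanger, keep those traces with the plasmid map, and carry on using the prep.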